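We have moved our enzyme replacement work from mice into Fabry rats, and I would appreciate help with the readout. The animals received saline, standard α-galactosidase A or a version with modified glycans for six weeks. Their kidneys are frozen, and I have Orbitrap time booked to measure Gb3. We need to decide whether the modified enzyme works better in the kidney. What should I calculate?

Measure Gb3 with zero, one and two extra ceramide hydroxyls, each adding 15.9949 Da. Normalize to internal standard and protein, then sum each class per rat. In mouse kidney, the hydroxylated classes barely respond to enzyme, creating a floor that makes totals look similar.

Rats may differ, so first compare each class with saline. If the pattern holds, rank the enzymes on non-hydroxylated Gb3, using the ratio of geometric means with its confidence interval. Report both hydroxylated classes separately, since they remain stored substrate.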